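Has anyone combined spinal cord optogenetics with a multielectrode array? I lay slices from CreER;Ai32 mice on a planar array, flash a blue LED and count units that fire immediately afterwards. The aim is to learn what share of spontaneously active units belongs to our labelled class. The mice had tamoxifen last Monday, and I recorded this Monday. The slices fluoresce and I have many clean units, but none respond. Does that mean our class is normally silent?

Ai32 photocurrent takes weeks to build after tamoxifen, and at one week it is probably subthreshold. Your sorted units reveal only spikes, so labelled cells could be among them without responding to light.

Repeat after three weeks or more. That estimate comes from just one inducible line, so patch some fluorescent cells and verify firing from rest under illumination matching the array's. Start with 5 ms flashes at 0.1 Hz, and go faster only if they keep up. Until then, you cannot classify unresponsive units as unlabelled.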